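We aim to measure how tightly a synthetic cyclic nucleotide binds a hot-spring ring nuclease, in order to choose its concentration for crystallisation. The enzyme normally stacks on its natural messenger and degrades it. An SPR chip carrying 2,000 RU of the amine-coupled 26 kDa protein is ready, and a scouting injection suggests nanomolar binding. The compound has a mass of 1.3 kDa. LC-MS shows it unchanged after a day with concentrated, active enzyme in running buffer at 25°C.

We will use a standard kinetic analysis on the existing chip. Dense coupling can mislead with this kind of enzyme when adjacent subunits assemble and cleave the injected ligand. Escaping products then add to the apparent off-rate and make binding seem weaker. Our compound survives prolonged contact with active enzyme, and its own affinity is the quantity we need. Turnover therefore cannot inflate its KD, and a series of progressively sparser surfaces is unnecessary.

1. We will calculate the expected maximum response as immobilised RU × ligand mass/protein mass. For one site per protein, this is 2,000 × 1.3/26, or 100 RU. A lower observed value is likely, since random coupling obstructs some sites.

2. We will equilibrate the chip at 25°C until the baseline is steady. The compound will be quantified by absorbance and diluted in the same running buffer to limit refractive index jumps.

3. We will run single-cycle kinetics with threefold concentration steps spanning roughly 0.1 to 200 nM. Injections will last 120 s, with a final dissociation of 600 s, extended if the decay is too small to fit.

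4. We will collect three runs from independent dilutions, include matching buffer cycles, and let the response return to baseline between runs.

5. We will subtract the reference channel and buffer cycles, fit each run to a 1:1 model, and calculate KD as koff/kon.

6. We will apply routine quality checks. Residuals should show no pattern, the fitted maximum should be plausible, and the concentrations should bracket the KD. A repeat at a second flow rate will check for mass transport limitation.

7. We will report both rate constants and the KD, with their variation between runs, as properties of the synthetic compound. For crystallisation, we will add enough to fill every site while leaving a free concentration at least 100 times the KD.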